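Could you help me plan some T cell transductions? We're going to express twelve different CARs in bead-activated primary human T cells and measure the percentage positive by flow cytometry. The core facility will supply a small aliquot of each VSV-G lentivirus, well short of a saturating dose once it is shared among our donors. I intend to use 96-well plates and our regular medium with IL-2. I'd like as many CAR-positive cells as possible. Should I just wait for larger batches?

You can get more from the aliquots you are already due to receive by thickening the transduction medium with methylcellulose. This improves lentiviral transduction of T cells with either the VSV-G or the baboon envelope. Waiting for larger batches costs time and money, and you would still be using them in thin medium, where a limited dose achieves less.

1. **Prepare the stock.** Dissolve 56 kDa methylcellulose to 3% in IMDM. Another grade or polymer would need its own optimisation.
2. **Find the working concentration.** Take most care here. Regular medium is about 0.8 centipoise (cP), and your target is 3 cP. Published values for your grade will do. Alternatively, time water and several dilutions through a capillary viscometer at 37°C, and multiply each sample-to-water time ratio by 0.69 to estimate cP.
3. **Assemble the wells.** The stock needed is final volume × working percentage / 3. For a 200 µL well, the cells, vector, stock and top-up medium must together make 200 µL. Keep your normal activation and IL-2 conditions, and mix thoroughly.
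4. **Include a reference.** Give one donor's cells the same non-saturating dose in regular and thickened medium. This tells you the size of the gain in your T cells, which you need for rationing the aliquots.
5. **Transduce for 24 hours.** Then wash with warmed medium and continue expanding as usual.
6. **Stain on day nine.** Record the number of living CAR-positive cells as well as their percentage. Expression in the first few days can overstate stable gene transfer.
7. **Set the dose.** If the two conditions look alike, recheck viscosity and try slightly higher and lower concentrations, retaining regular medium if nothing improves. When the thickened wells yield more, confirm that in further donors and run all twelve CARs at the lowest dose that meets your cell requirement.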